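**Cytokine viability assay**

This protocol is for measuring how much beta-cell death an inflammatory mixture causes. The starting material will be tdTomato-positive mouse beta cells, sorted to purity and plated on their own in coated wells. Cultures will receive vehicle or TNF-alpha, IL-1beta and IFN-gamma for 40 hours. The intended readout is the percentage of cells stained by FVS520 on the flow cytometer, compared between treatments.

In whole mouse islets, these cytokines kill non-beta cells as well as beta cells, so the two living populations must be counted separately. Here the sort has already established the identity of every cell in the well. The ordinary dead-cell percentage is a measure of beta-cell death.

1. Plate equal numbers of cells per well and let them recover overnight. This keeps density comparable and allows the stress of sorting to subside.
2. Assign vehicle and cytokine wells from every preparation. Sorted cells have some background death, which varies between isolations.
3. Add TNF-alpha at 1000 U/ml, IL-1beta at 50 U/ml and IFN-gamma at 1000 U/ml, and incubate for 40 hours. Use the same medium volume throughout so that exposure is consistent.
4. Collect the medium, gently detach the remaining cells and pool the two. Dead cells often float, and discarding them would understate killing.
5. Wash in protein-free buffer, stain with FVS520 and wash again. Free protein reacts with the dye and weakens staining.
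6. Set the dead gate with unstained and heat-killed samples. These show where negative and positive cells lie.
7. Exclude debris and doublets, but do not gate on tdTomato. Dying beta cells lose it, so that gate would discard the cells you want to measure.
8. Calculate percentage death as 100 times dead cells divided by all cells, and subtract the matched vehicle percentage. This gives the increase due to treatment in percentage points. Its size need not match the roughly one-half seen in intact islets.
9. Repeat with independent preparations, because wells from a single sort are technical replicates.

Report the increase over vehicle as cytokine-induced beta-cell death, with no further breakdown by cell type.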